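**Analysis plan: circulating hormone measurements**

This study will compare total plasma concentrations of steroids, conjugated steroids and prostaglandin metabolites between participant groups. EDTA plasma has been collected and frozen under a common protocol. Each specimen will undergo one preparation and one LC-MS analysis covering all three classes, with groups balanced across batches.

Plasma should be digested before precipitation, using proteinase K at 0.4 mg/mL with 5 mM CaCl2 (37 °C, 15 minutes) after internal standards are added. Intact proteins can remove bound analytes as they precipitate. Phosphoric acid pretreatment will be omitted because it can itself impair recovery. Digests will be precipitated with ZnSO4/methanol and centrifuged, and supernatants will be adjusted to approximately 25% methanol for HLB extraction. Because the evidence base is small, we will first verify the benefit from raw endogenous peak areas in paired digested and undigested aliquots.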